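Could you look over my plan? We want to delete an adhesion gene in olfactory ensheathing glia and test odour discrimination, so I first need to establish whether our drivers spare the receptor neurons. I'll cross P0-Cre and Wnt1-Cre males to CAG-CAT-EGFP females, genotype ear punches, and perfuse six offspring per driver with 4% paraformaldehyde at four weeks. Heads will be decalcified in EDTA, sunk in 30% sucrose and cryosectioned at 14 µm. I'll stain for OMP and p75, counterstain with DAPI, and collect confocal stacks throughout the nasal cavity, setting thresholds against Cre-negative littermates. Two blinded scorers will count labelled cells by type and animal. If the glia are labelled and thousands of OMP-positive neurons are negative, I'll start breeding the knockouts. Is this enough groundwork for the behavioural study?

Your decision rests on an absence of fluorescence, so it depends on whether a receptor neuron that had undergone recombination would actually turn green. CAG-CAT-EGFP requires both removal of the CAT cassette and continued transcription of the transgene. Although CAG is called ubiquitous, randomly integrated transgenes can be weak or silent in particular cell types, including mature neurons. Good performance in neural crest derivatives does not establish expression in OMP-positive cells.

Nothing in the plan tests this. Labelled glia show that the reporter works in glia, and Cre-negative littermates define background. If the neurons cannot express it, thousands will score negative whatever their Cre history. You could then delete an adhesion gene in the neurons themselves, disturb their axon targeting, and blame the resulting discrimination deficit on glia. Agreement between drivers would not help, because they share the reporter.

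The histology worries me less. Fixation and decalcification can weaken EGFP, but EDTA is gentle, and bright glia would exclude wholesale signal loss. Glial processes wrap OMP-positive axons closely enough to mimic colocalisation, but confocal counting of neuronal cell bodies in the epithelium avoids that ambiguity.

Age is a more substantial concern. Receptor neurons are continually replaced from basal cells, so any recombined progenitors could supply mutant neurons after your four-week survey. Both drivers also act outside the nose, including the midbrain for Wnt1-Cre. That will limit how specifically you can attribute a behavioural phenotype, although it does not affect whether receptor neurons are spared.

I would make two additions before breeding the knockouts. First, cross the reporter to OMP-Cre or a germline deleter and confirm that nearly all OMP-positive neurons fluoresce after identical processing, switching to a reporter that passes if this one fails. Second, repeat the driver survey at the intended behavioural age. I cannot say that your reporter is silent in these neurons, but I am confident that the present design leaves a real risk of false reassurance.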